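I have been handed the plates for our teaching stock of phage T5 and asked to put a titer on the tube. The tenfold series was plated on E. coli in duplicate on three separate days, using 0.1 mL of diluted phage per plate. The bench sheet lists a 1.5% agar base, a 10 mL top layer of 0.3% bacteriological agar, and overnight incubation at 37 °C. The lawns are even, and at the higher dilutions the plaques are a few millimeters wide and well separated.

I should count these plates as they are and calculate the titer in the usual way.

What could have made me ask for new ones is the top layer. A plaque has to spread far enough to be seen, and conventional overlays of 0.5–0.75% can shrink plaques and leave the titer severalfold too low. Agarose would have bothered me even at a low percentage, since it can give plaques half as wide as agar does, or smaller, along with lower counts. The likely reason is that a stronger gel restricts phage movement. With either recipe on the sheet, I would have replated in 0.3% agar and checked whether further softening raised the count.

But the sheet already says 0.3% ordinary agar, which is what I would have chosen, and the wide plaques fit with that. I have no stiff gel to correct, so the job is as follows.

1. For each day, I will pick the dilution with plenty of plaques that are still clearly separate.
2. I will count both duplicates, marking each plaque on the dish so that I do not count it twice, and take their mean.
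3. I will divide that mean by the product of milliliters plated and dilution. If I use the 10⁻⁷ plates, that means dividing by 0.1 × 10⁻⁷ to get PFU/mL.
4. I will take log10 of the three daily titers, calculate their mean and standard deviation, and convert the mean back for the label. The days are my independent replicates.
5. I will record the host, overlay recipe and date with the result.

The label will say PFU/mL, since no plaque count proves that every infectious particle was detected. Whoever checks this stock next term should use the same recipe so that our numbers can be compared.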